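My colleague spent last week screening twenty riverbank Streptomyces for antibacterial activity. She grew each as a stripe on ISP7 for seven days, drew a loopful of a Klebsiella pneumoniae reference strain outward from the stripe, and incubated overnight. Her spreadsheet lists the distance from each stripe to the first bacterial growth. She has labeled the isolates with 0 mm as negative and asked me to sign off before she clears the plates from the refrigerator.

Keep the plates, because those negatives are not yet established. A zero shows only that Klebsiella grew beside the producer. It can do that and still be inhibited farther along, a pattern called a paradoxical zone. The evidence is limited, but it involves these same organisms on ISP7.

Look along every streak today for faint or missing stretches. A loop runs out of cells as it travels, so distant thinning on these plates will be ambiguous, and the screen needs repeating.

Swab a fresh 0.5 McFarland suspension evenly in full-length streaks about 2 cm apart, marking both ends. Prepare identical replicate streaks on producer-free ISP7 of the same age. These must grow evenly, and their variation determines how much thinning counts.

Compare each whole streak with the controls. Record where absent and impaired growth start and end, subtract start from end, and total the two categories separately. Retain any isolate with better growth nearby than farther out, and retest with the stroke reversed. True inhibition should stay at about the same distance from the stripe.

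I would approve a negative only where the entire streak matches its control.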